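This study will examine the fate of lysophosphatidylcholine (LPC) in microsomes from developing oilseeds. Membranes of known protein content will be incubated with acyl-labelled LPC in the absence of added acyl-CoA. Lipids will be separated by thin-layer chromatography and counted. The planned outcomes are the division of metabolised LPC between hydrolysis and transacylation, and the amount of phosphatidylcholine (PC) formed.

The conventional design would supply excess substrate and compare PC with free fatty acid. We will avoid it because excess LPC can itself make fatty acid the dominant product.

Endogenous LPC will first be isolated and quantified as methyl esters by gas chromatography with an internal standard. The safflower value, about 14 nmol/mg protein, will serve only as a guide. The primary analysis will use tubes in which added LPC, A, approximately equals the endogenous amount, E, sampled over 15 minutes at 30 °C. Because support for the dose effect is limited, a secondary analysis will cover 0.5, 1, 2 and 5 times E.

The transacylated share will be T/(T + H), where H is fatty acid counts and T is counts in PC plus its probable product, diacylglycerol. PC formed will be estimated as T/(2S), where S is stock specific activity multiplied by A/(A + E). This adjustment prevents a roughly twofold underestimate and assumes that both LPC sources behave as one pool. Conclusions will be restricted to partitioning in vitro.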